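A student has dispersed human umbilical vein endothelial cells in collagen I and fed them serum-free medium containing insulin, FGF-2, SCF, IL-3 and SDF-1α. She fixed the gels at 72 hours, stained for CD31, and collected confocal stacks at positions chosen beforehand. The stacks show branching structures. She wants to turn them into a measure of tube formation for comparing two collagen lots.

Begin with how a stained branch arises. Single cells elongate and join, and their vacuoles merge into a lumen. CD31 marks the cells whether or not that lumen opens, so projected stained area is the sum of tubes, solid cords and isolated cells.

It follows that network area misleads when cords dominate. That happens with dermal lymphatic endothelial cells given only these five factors, which is why they receive forskolin, IBMX, SB239063 and tubacin from the first feed. These cells, however, come from umbilical vein. They are blood endothelium, for which the medium was designed, so the ordinary measurement applies and the recipe can stay.

Check lumens in cross-section as usual, and trace the tubes with the lot labels hidden. If a field contains N traced pixels, each of side p micrometers, its tube area is A = N × p² square micrometers. Fields within a gel share one casting, so average them to give one value per gel. Then take the difference between lot means within each independent experiment, and report the average difference with its confidence interval.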